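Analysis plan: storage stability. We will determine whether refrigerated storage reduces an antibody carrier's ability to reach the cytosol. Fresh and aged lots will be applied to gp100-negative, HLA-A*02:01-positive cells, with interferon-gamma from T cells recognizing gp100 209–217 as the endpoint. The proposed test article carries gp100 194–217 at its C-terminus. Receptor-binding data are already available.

Extend the cargo to about residue 230–233 before comparing lots. A fusion ending at the epitope's final anchor can load MHC-I externally, so a lot that has lost delivery activity could still pass. Adding 13–16 native residues blocks this shortcut while permitting processing, whereas fewer than seven may silence presentation altogether.

These lengths derive from another epitope, so we will screen several at 0.2–1 µM. Stability analysis will use the strongest version that is positive after 18 hours at 37 °C and negative after 3 hours at 4 °C.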